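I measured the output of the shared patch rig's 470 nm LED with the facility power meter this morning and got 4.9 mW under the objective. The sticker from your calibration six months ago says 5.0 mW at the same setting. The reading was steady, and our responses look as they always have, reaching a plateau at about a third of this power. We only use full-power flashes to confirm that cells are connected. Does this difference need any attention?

No, this needs no attention. A drop from 5.0 to 4.9 mW is 2%, which is within the calibration uncertainty of a typical power meter, usually around 3 to 5%. Small differences in sensor position or LED warm-up can easily shift a reading that much.

It also makes no practical difference to your experiments. Your responses plateau at roughly 1.7 mW, so a full-power flash still delivers about three times what you need to confirm a connection. Keep your current settings, and write today's value and date in the rig log. There is no need to recalibrate or adjust your existing data.

Measuring every few months, or after anyone changes the optics, is plenty. To keep readings comparable, use the same objective and aperture, set the meter to 470 nm and zero it with the LED off. If you ever see a repeatable drop of more than about 10%, clean the objective and check that the light guide is seated, since dried ACSF and loose couplings are common causes.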